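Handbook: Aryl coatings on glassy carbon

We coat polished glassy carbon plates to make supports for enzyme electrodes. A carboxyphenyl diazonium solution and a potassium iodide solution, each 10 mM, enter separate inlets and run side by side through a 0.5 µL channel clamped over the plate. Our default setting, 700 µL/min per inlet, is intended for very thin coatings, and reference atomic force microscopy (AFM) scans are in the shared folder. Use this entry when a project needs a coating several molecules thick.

1. Start at 75 µL/min per inlet. Channel volume divided by total flow then gives a residence time of 0.2 seconds. Much slower pumping can leave only a monolayer, just as fast pumping does, apparently because the iodine byproduct accumulates and traps the aryl radicals.

2. Coat plates at 25, 75 and 225 µL/min per inlet for equal times. The starting value rests on limited evidence from graphite in one geometry, so our optimum may differ.

3. Measure AFM step heights at the same channel position, scratching down to bare carbon without gouging it. Position matters because thickness varies along the channel and is lower on the iodide side.

4. Scan downstream too. A rise followed by a decline is consistent with radical trapping and argues against slowing further.

5. Keep the flow giving the thickest film. If an end setting wins, test beyond it, since the peak is not yet bracketed.

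6. Lengthen the run to add thickness, because this supplies more radicals without changing the solution's steady composition. Allow hours for a few nanometres.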